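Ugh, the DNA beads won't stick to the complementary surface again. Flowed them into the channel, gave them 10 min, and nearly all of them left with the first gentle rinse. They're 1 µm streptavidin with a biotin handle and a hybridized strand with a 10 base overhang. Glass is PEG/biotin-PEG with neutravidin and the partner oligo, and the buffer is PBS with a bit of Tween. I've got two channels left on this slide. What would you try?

I'd give the beads more salt and much more contact with the glass. My first suspect is that most never reached it, since 1 µm polystyrene beads settle only about 2 µm a minute. Magnetic ones fall faster, but can still need help. Ten base pairs are also marginal in PBS, so a bead needs several bonds to survive a rinse. Those may be scarce: streptavidin beads coated with a handle and then hybridized can have only hundreds of accessible strands, far below listed capacity, leaving just a few within reach of the glass.

Before using a channel, wash the beads three times, because leftover overhang strand can occupy the surface oligos. Check on paper that the overhang and partner pair antiparallel, with the binding region clear of the biotin end. Then resuspend in Tris buffer with 500 mM NaCl, 10 mM MgCl2 and 0.05% Tween.

In the first channel, rinse thoroughly after the neutravidin, load the partner oligo at about 1 µM for 15 minutes, and rinse again. Add concentrated beads, seal the ports and leave them for 45 to 60 minutes, coated side down. If they're magnetic, a brief spell with a magnet underneath helps. Watch before rinsing: tethered beads jiggle around one spot, while free ones wander. If they tether and then leave, the link is too weak for the flow, so rinse more slowly with the same salty buffer, avoid bubbles, or just image without rinsing.

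If they reach the glass but never tether, use the last channel to check the surface. Prepare it the same way and add a fluorescent complement to the partner oligo, if you have one. A dark surface suggests bad biotin-PEG, neutravidin or oligo, so remake it with fresh reagents. A bright one points to the beads, so anneal the two strands first and reload fresh beads. That isn't certain to expose more overhangs, and extra handle is unlikely to. If you have DNA-PAINT, you can check by counting imager binding events over whole beads. Without a probe, try bare streptavidin beads on the bare biotin-PEG, which should stick firmly if that layer is good.

For the next order, extend the overlap to 15 to 20 bases so that fewer bonds will hold a bead, and add a spacer to lift it clear of the PEG.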